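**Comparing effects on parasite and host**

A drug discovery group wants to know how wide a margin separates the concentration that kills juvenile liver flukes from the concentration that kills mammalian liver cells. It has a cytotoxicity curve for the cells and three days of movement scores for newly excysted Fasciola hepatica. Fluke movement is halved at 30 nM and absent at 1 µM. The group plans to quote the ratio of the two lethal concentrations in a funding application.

Treating 30 nM as a lethal concentration could enormously exaggerate the margin. Juveniles can lie motionless yet alive for days at roughly a thousand times their motility IC50, so even complete stillness gives no estimate of killing. Measure death across the doses by staining with fluorescein diacetate and propidium iodide, alongside live and killed controls. Green-only flukes are viable and red-only flukes are dead. Divide the concentration killing half the cells by that killing half the flukes. Until then, report motility inhibition and leave the killing margin undetermined.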